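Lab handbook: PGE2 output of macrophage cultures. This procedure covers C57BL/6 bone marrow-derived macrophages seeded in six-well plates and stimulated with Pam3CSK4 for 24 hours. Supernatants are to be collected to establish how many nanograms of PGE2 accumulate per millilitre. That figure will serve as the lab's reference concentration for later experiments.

Use spike-checked isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS), unless your ELISA passes this comparison. One supposedly specific kit reads notably above LC-MS/MS in these cultures. Findings vary among laboratories, so check locally.

1. Split three or four stimulated supernatants between the methods and snap-freeze immediately, to preserve matching samples.
2. Include supernatant from stimulated, indomethacin-treated cells, with and without verified PGE2 near your sample level. This tests accuracy, on which the methods have yet to be compared here.
3. Before LC-MS/MS extraction, add 2.1–2.9 ng PGE2-d4 per 1 mL to correct for losses.
4. Confirm chromatographic separation from PGD2, because it shares PGE2's mass.
5. Convert PGE2/PGE2-d4 ratios to concentrations using a standard curve run alongside.
6. If either method misreads the spike, recalibrate it with verified PGE2 in matching medium and repeat, since its values cannot yet be trusted.
7. With both spikes correct, keep ELISA for this kit, cell type and treatment if the samples agree. If it runs consistently higher, record the LC-MS/MS concentration.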